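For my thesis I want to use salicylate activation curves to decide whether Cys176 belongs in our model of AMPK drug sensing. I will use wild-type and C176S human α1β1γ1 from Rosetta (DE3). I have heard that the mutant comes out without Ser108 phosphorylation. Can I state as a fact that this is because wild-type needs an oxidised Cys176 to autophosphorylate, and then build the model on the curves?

Most people would fit the untreated curves and blame the cysteine, but missing pSer108 itself weakens the salicylate response. You can state that C176S lacks detectable pSer108. Wild-type's roughly 60% comes from separate preparations and measurements, so culture or detection could contribute to the gap. Oxidation is only one possible cause, since serine might instead lower basal activity directly.

Confirm function with A-769662 plus AMP, then try CaMKK2 and MgATP on both proteins until pThr172 and pSer108 plateau. Model only matched curves, and describe the cause as unsettled.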